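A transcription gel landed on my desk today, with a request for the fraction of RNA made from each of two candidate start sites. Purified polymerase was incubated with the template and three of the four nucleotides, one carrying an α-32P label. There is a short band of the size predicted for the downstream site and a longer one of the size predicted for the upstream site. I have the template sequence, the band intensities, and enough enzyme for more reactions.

These bands form because polymerase stalls where it needs the absent nucleotide. But a contaminated stock or a misincorporation can let it continue to the next such position. That makes another crisp band, so some or all of my "upstream" RNA could have begun downstream.

I will begin by tabulating p − s for each start s and the first few stops p. If no plausible lengths coincide and the gel resolves them, size settles the assignment. If two stops are spaced like the starts, I need more.

I will run a four-nucleotide reaction alongside. Short bands unchanged by omission are probably abortive. Omission products longer than every first-stop length show leakage, though seeing none will not clear me.

The decisive step is identifying the long band's 5′ end. I will label separate reactions with each start's γ-32P nucleotide, skip phosphatase, and include inactive enzyme to catch label transfer by kinases. Downstream label in the long band means read-through. Upstream label there still allows a mixture. If both sites begin with the same nucleotide, I will use primer extension on longer transcripts instead.

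The downstream γ lane gives r, the long-to-short signal ratio. From a body-labeled reaction under identical conditions, I get S, the short signal divided by its number of labeled phosphates. Then D = S(1 + r) and U = (long signal − rSn)/m, where n and m count labeled phosphates in the read-through and upstream RNAs. The upstream fraction is U/(U + D), assuming similar turnover and negligible further read-through.

I have no dependable leak rate for this enzyme, so I will also see whether purer nucleotides or shorter incubations shrink the long band's share. A blank upstream γ lane needs caution, since that start might require cellular factors, or so much nucleotide that the label is diluted away.

Until I have 5′-end evidence, my answer is a range from zero to the apparent fraction.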